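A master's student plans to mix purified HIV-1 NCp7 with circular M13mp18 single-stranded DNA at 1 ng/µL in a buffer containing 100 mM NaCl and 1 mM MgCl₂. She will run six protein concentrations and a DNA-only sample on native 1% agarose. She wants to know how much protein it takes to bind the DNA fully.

**Where should she look for the complex?**
She should look ahead of free DNA. NCp7 compacts each loose circle, so the shifted band runs faster.

**When is the shift complete?**
Mobility rises until there is about one protein per 8–10 nucleotides, which here means 0.3–0.4 µM NCp7.

**Should she count trailing smears or stained wells as the shift?**
No, these reflect aggregation, a separate and slower step. She should record them separately, keep the salt and magnesium, dilute both partners together at one protein per 10 nucleotides, and score the fast band.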